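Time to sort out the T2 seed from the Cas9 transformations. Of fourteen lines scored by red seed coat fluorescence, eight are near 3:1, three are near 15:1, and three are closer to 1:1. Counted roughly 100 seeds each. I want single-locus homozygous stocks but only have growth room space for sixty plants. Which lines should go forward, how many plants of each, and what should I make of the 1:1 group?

Take all eight 3:1 lines forward with seven red seeds each, which uses 56 places. One third of the red seeds should be homozygous, giving a 94% chance of at least one per line. Keeping all eight is worthwhile because Cas9 activity varies between insertions. If you already know which edit well, six lines of ten raises the odds to 98%. Favour the brightest seeds within each line, as they are often homozygous, and germinate spares on plates.

Harvest each plant separately and score about 100 T3 seeds. Homozygotes give all red seed, while hemizygotes segregate 3:1 again. A single locus can still contain tandem copies and silence, so keep two or three independent stocks with confirmed editing. The 15:1 lines probably carry two unlinked loci and can stay in their packets.

The 1:1 ratios are too far from 3:1 to be sampling error with 100 seeds. They most likely mean that the T-DNA transmits poorly through pollen or ovules. If your target is essential, Cas9 may be knocking it out in the gametophytes, including through leaky expression of an inducible construct. Alternatively, the insertion may have disrupted a gametophytic gene or caused a rearrangement. Marker silencing is the other candidate, and PCR on a dozen non-red seedlings will reveal it if they carry the construct.

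I'd leave those three out, since a transmission defect makes homozygotes rare or unobtainable. If you're curious, use the four spare places for one plant of each and a wild type. Reciprocal crosses should give 50% red seed when transmission is normal, so a shortfall identifies the affected sex. Siliques with about half their ovules undeveloped suggest a female defect or a translocation.

All this assumes you want the Cas9 construct homozygous, as for inducible knockouts. If you want stable homozygous edits instead, sow non-red seeds from the 3:1 lines, genotype the target on plates, and pot up only the edited, Cas9-free plants.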